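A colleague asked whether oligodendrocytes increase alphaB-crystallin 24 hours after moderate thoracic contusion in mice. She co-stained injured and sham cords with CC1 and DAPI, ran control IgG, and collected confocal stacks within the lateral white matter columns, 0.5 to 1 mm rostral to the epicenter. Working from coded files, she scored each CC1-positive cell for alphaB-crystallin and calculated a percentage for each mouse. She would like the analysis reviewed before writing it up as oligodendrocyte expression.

Her approach is appropriate. CC1 becomes doubtful in grey matter near a fresh contusion, where neurons can acquire the label and their proteins can be mistaken for an oligodendrocyte response. Her stacks all come from the lateral white matter columns. Those fields do not sample the grey matter neuronal cell bodies responsible for the confusion, and CC1 remains usable in injured white matter. She can go ahead with the stains she has.

The remaining work is the ordinary analysis.

1. She should compare injured sections with sham sections from the equivalent spinal level, keeping distance from the epicenter consistent among injured mice, since damage varies along the cord.
2. She should keep acquisition settings and the alphaB-crystallin threshold the same for both groups, using the IgG sections to judge background. The files should stay coded until scoring is final.
3. Each CC1-positive cell body with a DAPI nucleus should be counted once. Target signal should lie within that cell in individual optical planes, because a projection can superimpose a neighbouring process on it.
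4. For each mouse, she should divide double-positive cells by all CC1-positive cells and multiply by 100, as she has done. Giving CC1 cell density alongside this helps readers see whether the denominator changed after injury.
5. She should compare the groups with the mouse as the experimental unit, plot every animal, and give the difference with its confidence interval. Several fields from one cord do not count as independent replicates.

If the comparison shows an increase, she can report that a greater proportion of lateral white matter oligodendrocytes are positive for alphaB-crystallin at 24 hours. The sentence should name the region and time sampled, as it would for any histological result. Nothing here calls for another round of staining before she writes it up.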